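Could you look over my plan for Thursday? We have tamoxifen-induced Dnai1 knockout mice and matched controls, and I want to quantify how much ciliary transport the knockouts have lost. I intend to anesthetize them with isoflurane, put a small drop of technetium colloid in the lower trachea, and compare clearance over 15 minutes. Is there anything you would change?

Euthanize the mice before delivering tracer, using a ketamine/xylazine overdose. Confirm death, then deposit and image immediately, keeping them horizontal at 37°C. Report 100 × knockout initial clearance slope/control initial clearance slope.

Breathing alone can give immotile airways about 80% of normal clearance. You cannot subtract that contribution, because it shrinks when cilia work. After death, functioning cilia keep transporting, while clearance without them essentially stops.

Experience varies between labs, so check that your euthanized controls approach live rates and that known immotile animals clear almost nothing after euthanasia.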